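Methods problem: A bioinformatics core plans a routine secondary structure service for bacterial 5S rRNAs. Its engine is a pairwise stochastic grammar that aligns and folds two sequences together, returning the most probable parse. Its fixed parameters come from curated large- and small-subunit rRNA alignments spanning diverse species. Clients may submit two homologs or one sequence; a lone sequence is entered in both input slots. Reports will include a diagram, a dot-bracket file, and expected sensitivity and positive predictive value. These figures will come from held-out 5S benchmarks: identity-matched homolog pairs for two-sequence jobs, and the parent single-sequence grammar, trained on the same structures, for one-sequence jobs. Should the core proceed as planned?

Let's follow each kind of job to the accuracy figure printed on its report. Training on large- and small-subunit rRNA might transfer imperfectly to 5S, but held-out 5S benchmarks measure that loss. At about 120 nucleotides, joint alignment and folding is computationally manageable. For two homologs, identity matching accounts reasonably for how much comparative information is available, so those figures describe the service being delivered.

For a lone sequence, we run the pairwise grammar on two identical copies and quote the accuracy of a different model. That works only if duplication makes the pairwise grammar choose essentially the same structures as its parent. The copy adds no information, but the grammar, whose parameters were fixed on diverse species, scores it as a homolog in which every position has been conserved.

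We can write each emission as roughly the single-sequence probability times the probability that the second sequence matches. That extra factor differs between loops and stems, and among bases and pair types. Suppose, for illustration, that an unpaired base is conserved with probability 0.8 and a whole base pair with probability 0.5. Two unpaired positions then earn 0.64 against 0.5 for pairing, and a six-pair helix loses about fourfold in relative probability. Across the 35 to 40 pairs of a 5S rRNA, the shift reaches roughly ten thousandfold. The real size and direction depend on the trained parameters, but competing folds often score closely, so even much smaller differences could change the winning parse.

Sharing training structures does not cancel these factors, and neither planned benchmark runs the lone-sequence route as clients would receive it. We therefore have a real risk of reporting sensitivity and positive predictive value that those predictions do not achieve.

The core should change that route before launch, sending lone sequences to the parent single-sequence grammar, for which its benchmark is valid. The two-homolog service can proceed as planned.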